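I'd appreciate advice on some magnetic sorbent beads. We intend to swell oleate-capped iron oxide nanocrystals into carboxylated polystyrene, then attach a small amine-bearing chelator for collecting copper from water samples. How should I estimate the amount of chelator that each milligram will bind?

The customary estimate comes from titration, which counts acid groups that amines cannot all use. With oleate-capped CdSe/CdS dots in non-crosslinked polystyrene, loading leaves dots near the surface and costs one-third to two-thirds of small-amine coupling, even though titratable acid increases. Iron oxide may behave differently, so start by measuring your loaded beads, with unloaded ones as a check.

Couple saturating N-APPA using EDC/sulfo-NHS, wash, cleave with TCEP, and read the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Set your chelator amount from the moles released per milligram of magnetic beads.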